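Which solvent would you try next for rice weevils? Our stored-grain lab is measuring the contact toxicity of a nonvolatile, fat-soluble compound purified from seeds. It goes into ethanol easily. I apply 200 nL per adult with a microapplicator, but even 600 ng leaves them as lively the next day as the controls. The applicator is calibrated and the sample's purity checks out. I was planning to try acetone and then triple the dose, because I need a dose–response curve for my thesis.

**Accepted answer:** Add 0.01% Tween-80 to the ethanol you already use, for controls as well as every dose, before making either change. Your compound dissolves well, but that does not mean it gets through the weevil's surface wax. Leaving out surfactant can make a lipophilic compound look more than ten times weaker, probably through poor spreading and uptake. Acetone or a heavier dose might use up your sample without fixing that.

Here is how I would set it up.

1. Measure 100 µL of Tween-80 and top up to 10 mL with absolute ethanol. Take 100 µL of that and top up to 10 mL again. This is your vehicle.
2. Dissolve your compound in it. Nanograms per insect divided by nanoliters per droplet gives mg/mL, so 600 ng in 200 nL needs 3 mg/mL.
3. Make threefold dilutions with the same vehicle to get 600, 200, 67, 22 and 7.4 ng. Using plain ethanol here would dilute away the surfactant.
4. Make the same doses separately without Tween, and give each series its own blank.
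5. Chill the adults and put 200 nL on the underside of each abdomen. Aim for ten per dose in each of three cohorts.
6. Count deaths at 24 hours. The blanks should lose fewer than 10%.
7. Adjust each treated proportion dead, T, for its blank, C, using (T − C)/(1 − C). Fit the curve, recenter the doses if necessary and name the vehicle whenever you quote the LD50.

If the weevils die only when compound and Tween are together, your earlier negative came from the formulation. If they survive both series, it is time for acetone, another adjuvant, higher doses, a synergist or injection.

Do keep the side-by-side comparison. This advice rests on limited evidence from psyllids, so you need to confirm both the benefit and the tolerance in your beetles.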